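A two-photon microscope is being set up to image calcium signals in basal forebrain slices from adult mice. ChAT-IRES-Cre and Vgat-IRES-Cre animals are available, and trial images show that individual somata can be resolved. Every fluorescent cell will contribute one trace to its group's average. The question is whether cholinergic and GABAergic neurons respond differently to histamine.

Fluorescence requires Cre and its target together. An inherited indicator therefore records lifelong Cre activity, whereas an injected one records only subsequent activity. The difference matters when earlier expression includes other cell types.

Here, ChAT crosses usually match virus, labeling almost exclusively cholinergic cells. Vgat crosses can also label most cholinergic neurons, blending your averages. For Vgat, inject adults with Cre-dependent indicator AAV, starting near 30 nl, and wait four weeks.

Because labs' results vary, check that double-labeled cells divided by fluorescent cells reaches 95%, using ChAT immunostaining or Vgat hybridization, respectively.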